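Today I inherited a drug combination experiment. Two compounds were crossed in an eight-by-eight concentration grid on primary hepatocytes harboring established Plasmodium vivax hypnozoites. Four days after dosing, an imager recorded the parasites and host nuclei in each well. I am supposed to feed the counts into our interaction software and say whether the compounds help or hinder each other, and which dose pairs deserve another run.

Before running the software, I should lay the nuclei map over the parasite map. The count falls only when damaged hypnozoites are removed, and removal seems to need healthy host cells. If the pair injures hepatocytes, parasites could persist in the high-dose corner. The software would call that antagonism, and I might abandon a useful combination.

I will convert each well to 100 × (vehicle − test)/(vehicle − positive control), then mark those with about 20% or more nuclei loss as unresolved. Marked wells with rebounding counts stay on my heat map but come out of the fit. Marked wells with low counts cannot establish synergy either, because that reduction may be nonspecific.

Next I will repeat the marked pairs at one tenth and one hundredth of both doses, including pairs that showed no inhibition. My verdict will rest on repeatable effects where nuclei are preserved.

I am extending an observation from single compounds on one platform, so I need to see whether rising counts actually track host damage across this grid.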